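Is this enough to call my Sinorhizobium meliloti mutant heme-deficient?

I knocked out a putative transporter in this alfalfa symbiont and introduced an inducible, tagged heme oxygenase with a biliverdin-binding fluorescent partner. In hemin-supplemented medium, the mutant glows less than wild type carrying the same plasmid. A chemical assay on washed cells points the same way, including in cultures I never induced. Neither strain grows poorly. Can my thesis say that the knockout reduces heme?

Not yet, because you have never measured cells that lack the sensor. The oxygenase uses up heme, and an uninduced promoter can still produce some of it. A transporter mutant may handle that loss differently from wild type, even while growing well. You can therefore pass all your checks and find that the mutant has more heme once the sensor is absent. Your chemical assay shares the problem because it sampled the same cells.

The first step below matters most.

1. Set up six groups together: wild type and mutant, each with induced sensor, uninduced sensor, and empty vector or no plasmid. Use several independent cultures per group, with identical medium, hemin supply and harvest time.
2. Measure heme chemically in every group and normalize it to biomass.
3. Work out R = mutant heme / wild-type heme for each condition. The sensor-free R is the one that answers your thesis question.
4. Calculate log(R with sensor) − log(R without sensor), separately for induced and uninduced cultures, with confidence intervals from the biological replicates. A clear departure from zero means the construct changes the effect. Agreement between induced and uninduced ratios does not rule that out.
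5. Run a western blot for the tag in uninduced cells. Detecting oxygenase demonstrates leakage, although it does not prove that leakage caused any discrepancy.
6. Test the sensor-free cells by both pyridine hemochrome and porphyrin fluorescence, as these can point in opposite directions. The fluorescence method strips iron from heme, so protoporphyrin already present inflates it. Subtract an unheated blank, and report any remaining conflict as unresolved.

The evidence for outright reversal is thin, and it gives no rate or correction you could apply to your species. Other mutants keep their direction, so the sensor is still useful for screening. Until you have run your own comparison, write that "heme was lower in the mutant when both strains carried the sensor."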